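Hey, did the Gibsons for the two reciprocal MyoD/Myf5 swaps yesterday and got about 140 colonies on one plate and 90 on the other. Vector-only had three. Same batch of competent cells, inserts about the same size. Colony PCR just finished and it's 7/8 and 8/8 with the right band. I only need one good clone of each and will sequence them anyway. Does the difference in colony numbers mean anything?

No, 140 versus 90 is ordinary variation between Gibson reactions, easily produced by small differences in DNA input or plating. Both are at least 30 times your background, and the colony PCR says both worked.

Grow two or three positives from each and sequence across the whole insert and both junctions, keeping the plates in the fridge until the results are back. Since the reciprocal inserts look alike on a gel, align each result against both maps to catch any tube mix-up.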